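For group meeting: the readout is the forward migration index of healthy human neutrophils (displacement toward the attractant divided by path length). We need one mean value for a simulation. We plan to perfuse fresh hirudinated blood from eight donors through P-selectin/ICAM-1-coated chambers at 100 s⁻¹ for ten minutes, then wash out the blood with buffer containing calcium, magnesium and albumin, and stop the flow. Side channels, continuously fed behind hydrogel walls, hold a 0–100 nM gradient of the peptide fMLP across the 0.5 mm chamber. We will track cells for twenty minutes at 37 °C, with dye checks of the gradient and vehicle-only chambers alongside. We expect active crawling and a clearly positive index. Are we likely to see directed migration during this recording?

The first requirement is that enough neutrophils reach the recording in working order. Hirudin blocks thrombin without removing divalent cations, so selectin and integrin binding remain available, and 100 s⁻¹ is gentle enough for capture on P-selectin. Cells that are only rolling could loosen when flow stops, but there is then no current to carry them away, and fMLP should promptly activate their integrins. The wash supplies the calcium and magnesium needed for crawling on ICAM-1. Some monocytes may be captured too, although neutrophils should dominate in healthy blood.

The next question is whether the gradient forms in time, since washing will erase it. A peptide this small diffuses at roughly 500 µm²/s, giving a relaxation time of about a minute across 0.5 mm. The hydrogel adds some delay, but the continuously fed channels should restore the profile early in the recording and then maintain it. The walls also resist cross-flow, and the dye checks would reveal a slow or distorted gradient.

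Could the cells fail to read it? At mid-chamber, a 10 µm cell sees about 50 nM, with a 2 nM difference from front to back. That 4% contrast is within the range neutrophils can detect. Receptor saturation may weaken orientation near the source, but it is unlikely to abolish it across the chamber. At 10–20 µm per minute, cells should cover many body lengths. Some may reach the source wall, which would reduce their index without reversing its sign.

The comparison with vehicle also deserves a look, because unstimulated cells may adhere and move less, making their short tracks more sensitive to centroid jitter. However, jitter adds path length without a preferred direction, so it cannot manufacture a positive mean. Any polarity left by perfusion lies along the channel, perpendicular to the gradient, and is shared by the vehicle chambers. Eight donors should give a reasonable mean for a simulation of this surface and gradient.

None of these risks overturns the expectation. Active crawling and a clearly positive forward migration index are likely within the twenty minutes, and I recommend proceeding as planned.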